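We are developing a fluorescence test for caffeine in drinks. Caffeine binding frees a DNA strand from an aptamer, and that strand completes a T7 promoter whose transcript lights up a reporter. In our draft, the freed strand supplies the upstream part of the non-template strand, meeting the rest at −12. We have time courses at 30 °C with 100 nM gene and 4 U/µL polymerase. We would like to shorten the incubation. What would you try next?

Your nick is on the slower strand. At −12, a non-template break roughly doubles RNA-driven response times, whereas a template break costs little, even though the polymerase reads that strand. Before spending more on enzyme, rebuild the gene with a continuous non-template strand and a template strand whose 3′ end sits at −12. Redesign the freed strand to supply the missing template bases, and recheck its release by caffeine. Then compare early slopes for both versions using equal amounts of directly added activator. The twofold estimate has limited support, and slow release would reduce your overall gain.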